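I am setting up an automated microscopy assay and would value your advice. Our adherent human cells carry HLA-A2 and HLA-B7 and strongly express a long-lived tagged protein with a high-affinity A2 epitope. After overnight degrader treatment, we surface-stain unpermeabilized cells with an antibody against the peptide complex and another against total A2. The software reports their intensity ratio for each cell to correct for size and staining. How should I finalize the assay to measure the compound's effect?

Change the readout first, because total A2 may be part of the response. Peptides appear to limit how much class I reaches and remains at the surface, so rapidly degrading your protein could add A2 complexes. Your ratio would then reduce the apparent induction by whatever factor A2 rose.

1. Export each channel separately, using fixed exposure settings. Correct for cell size with an independent outline stain.
2. Add a B7-specific antibody, after confirming that B7 does not bind the epitope. A pan-class I antibody would mix the allotypes.
3. Run vehicle and degrader on expressing cells, parental cells and cells with untagged antigen. Confirm that only the tagged protein disappears.
4. Include 30-minute, two-hour and six-hour wells, because presentation may have faded by morning.
5. Subtract stained parental intensity from the complex channel, then compare treated with vehicle.

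If A2 alone increases, and only with degradable antigen, that supports added peptide supply. If parental cells respond, the compound has an antigen-independent effect. The precedent for rising totals is one mouse macrophage line, so your A2 may also stay flat.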